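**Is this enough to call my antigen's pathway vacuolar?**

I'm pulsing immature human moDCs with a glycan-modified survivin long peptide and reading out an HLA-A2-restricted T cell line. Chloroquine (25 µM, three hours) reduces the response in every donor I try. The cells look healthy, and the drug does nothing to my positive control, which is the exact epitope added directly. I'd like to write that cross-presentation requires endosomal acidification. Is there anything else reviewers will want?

**Accepted answer**

They should want an HLA-A2 stain. Your chloroquine regimen can itself reduce surface HLA-A2 on moDCs while the exact-epitope response stays intact. The likely explanation is that a generous peptide dose maxes out the T cells even with fewer presenting molecules. The trickle of epitope from a long peptide would feel that loss, and it would do so in every donor.

This effect isn't extensively documented, and its contribution could be anywhere from negligible to your entire result. Here is how to check.

Most importantly, stain cells after each inhibitor, keeping concentration, exposure and activation identical to the functional experiment. Subtract background and express drug fluorescence as a fraction of vehicle within each donor. Alongside that, find the epitope dilution that matches your long-peptide response and test chloroquine there. If both measurements are preserved, this worry is unlikely to apply.

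If HLA-A2 declines, or you can't measure it, write: "Presentation was chloroquine-sensitive, although impaired processing could not be distinguished from reduced MHC-I availability." Switching to bafilomycin won't excuse you from these controls.

For the pathway itself, give separate wells 0.25 µM epoxomicin, 10 µM MG132 or 5 µM cathepsin S inhibitor, starting half an hour ahead and continuing through the pulse. Trust those that maintain HLA-A2 and viability. Suppression by both proteasome inhibitors points toward the cytosol, which you should verify with TAP blockade or an export assay.

You've also only examined immature cells. Repeat the panel with 100 ng/ml LPS added at the same moment as antigen, and report each state separately. TLR4 engagement can make presentation proteasome-dependent, though that may not extend to your construct. Don't mature overnight, as that can cost roughly nine-tenths of the DC-SIGN your glycan may need.

Finally, coculture immediately after washout and assess CD107a/b at 45 minutes, while reversible blocks are likelier to hold. Keep parallel wells overnight for interferon-γ, which can catch an LPS boost invisible earlier.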